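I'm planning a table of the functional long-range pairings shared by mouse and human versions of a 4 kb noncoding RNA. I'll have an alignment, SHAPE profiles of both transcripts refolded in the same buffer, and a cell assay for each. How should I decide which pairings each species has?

An empty cell in such a table may only mean that software refused a candidate. Automatic rules discard real cases that break their expectations. The genome annotator Prokka, for example, drops genes overlapping a predicted RNA, so a conserved gene can seem missing from one bacterium.

SHAPE-directed folding likewise disfavors helices with reactive strands. If a conserved helix stays open in just one refolded transcript, probably for want of a protein or because it forms briefly, you could report an evolutionary loss that never occurred.

The restraints capture the majority conformation and, on limited evidence, can mask functional pairings even with extra sampling. Fold each sequence with and without SHAPE, at unlimited pairing distance, and pool the candidates. Keep those with reactive strands or competing local partners. Test shared and fold-specific helices by compensatory mutation in both species, and enter unpredicted ones as unresolved until tested.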